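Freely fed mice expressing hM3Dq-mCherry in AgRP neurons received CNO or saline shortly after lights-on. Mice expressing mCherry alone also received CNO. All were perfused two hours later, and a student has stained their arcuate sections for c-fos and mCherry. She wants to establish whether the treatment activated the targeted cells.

**1. What determines the appropriate marker in these neurons?**

The signalling pathway does. Gs can raise phosphorylated CREB and prolong feeding without detectable c-fos induction, whereas Gq induces c-fos without detectably raising phosphorylated CREB.

**2. Does that undermine her stain?**

No. Her receptor, hM3Dq, couples to Gq, so c-fos is appropriate.

**3. How should she analyse the sections?**

She should calculate 100 × (c-fos-positive mCherry cells) / (all mCherry cells) for each mouse. A clear increase in CNO-treated receptor mice over both control groups supports activation.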